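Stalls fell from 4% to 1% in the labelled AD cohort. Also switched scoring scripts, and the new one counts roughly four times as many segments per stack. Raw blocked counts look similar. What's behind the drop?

The drop is almost certainly coming from the denominator. The same number of blocked segments divided by four times as many total segments turns 4% into 1%, which accounts for your whole effect. For example, 20 stalls out of 500 becomes 20 out of 2,000.

There are three likely reasons for the extra segments:

- The new script may be splitting capillaries into pieces, at skeleton spurs, gaps in the signal or fixed lengths. Prune short spurs and merge pieces so that each segment runs from one branch point to the next.
- It may count the same vessel in several slices or frames. In that case, link the detections in 3D before counting.
- It may include things the old one excluded, such as larger vessels, noise or dim, deep capillaries. Match the depth range and diameter cutoff, usually about 10 microns.

The quickest check is to overlay the new segments, each in a different colour, on one stack. Colour changes along an unbranched capillary mean splitting, repeats through depth mean double counting, and objects without a capillary underneath mean the inclusion rules are too loose. Hand count a small subvolume too, because the old script could have been undercounting.

Then run both cohorts, including controls, through whichever version matches the hand count, and compare them with the mouse as the unit. If you need a number before that's done, report stalls per cubic millimetre over the same depth range, which avoids segment counting altogether. Keep the observation time per vessel matched, since watching longer catches more stalls.

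If the label was anti-Ly6G, it may reduce stalls in AD mice, but that would lower the raw blocked count. Provided you imaged similar volumes and called stalls the same way, your counts give no sign of that, so I wouldn't present this as a biological change. The effect is uncertain at labelling doses, so if a drop survives rescoring, check by counting stalls before and after injection.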